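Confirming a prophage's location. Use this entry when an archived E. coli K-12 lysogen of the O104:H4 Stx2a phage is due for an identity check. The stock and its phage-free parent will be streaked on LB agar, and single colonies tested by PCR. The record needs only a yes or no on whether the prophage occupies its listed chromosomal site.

1. Check what the result depends on. In LB broth, some of these lysogens lose most of their OD after normal exponential growth, so yield comparisons need complete curves and phage-to-chromosome ratios. This check asks only whether a DNA junction is present. Culture yield has no bearing on that, and ordinary colony PCR is sufficient.
2. Pick three well-separated colonies under the containment assigned to the strain, and boil each in water. A small amount of colony provides ample template.
3. Amplify both junctions, pairing a flanking chromosomal primer with a prophage primer for each. A product of the expected size links the phage to that location.
4. Run the two flanking primers together as well. They give a short product when the site is empty.
5. Include parent and no-template controls to expose nonspecific bands and contamination. The parent should give only the empty-site product.
6. Read the gel. If both junction bands appear and the controls behave correctly, sign off the integration site as confirmed.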